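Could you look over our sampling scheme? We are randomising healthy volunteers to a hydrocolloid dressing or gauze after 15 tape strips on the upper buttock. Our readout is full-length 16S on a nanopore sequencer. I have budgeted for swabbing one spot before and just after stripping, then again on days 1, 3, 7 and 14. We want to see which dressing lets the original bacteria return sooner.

Take your deep reference at about 10 strips, on its own patch, and keep 15 for wounding. Bacteria live mainly in the outer layers, and by about 15 strips their DNA is undetectable. Whatever the sequencer, that swab will probably fail or show contaminants, making both arms look poorly recovered. Your surface swab is insufficient alone, since regrowth tends to resemble deeper layers by two weeks.

Findings vary between labs, so check your tape first. Run 16S qPCR at 0, 5, 10 and 15 strips, and pick the deepest level that consistently beats blanks.

Put three 2 cm² reference patches on the unwounded buttock: intact, stripped five times, and stripped to your chosen depth. Swab each once immediately, and confirm that it exceeds air-exposed swabs. Opposite them, wound and dress four unswabbed patches, one per visit, because repeated swabbing could disturb regrowth. If your libraries need pre-amplification, verify that it preserves composition.

Compare the dressings on weighted UniFrac distances to each volunteer's own surface and deep references, and present both.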